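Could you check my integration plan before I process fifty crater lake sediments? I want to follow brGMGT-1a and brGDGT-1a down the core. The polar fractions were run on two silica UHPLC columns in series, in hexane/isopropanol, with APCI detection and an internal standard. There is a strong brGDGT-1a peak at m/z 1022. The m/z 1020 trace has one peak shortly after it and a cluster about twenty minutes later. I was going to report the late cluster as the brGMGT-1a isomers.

A hasty total of everything at m/z 1020 would mix brGMGT-1a with brGDGT-1b, which has the same formula. Your plan avoids that, and the late cluster is the right place to integrate.

The search needs rethinking when a method moves to C18 with methanol/isopropanol. There, brGMGT-1a can appear as a double peak within a minute after brGDGT-1a, although bridged isoprenoid lipids elute ahead of their partners. You used silica with hexane/isopropanol, which is normal phase, so the familiar delay of about twenty minutes applies. The peak close behind your brGDGT-1a is where brGDGT-1b belongs.

Go ahead in the ordinary way. Match the late cluster against a characterised extract run on the same columns, and integrate its isomers with consistent baselines throughout the core. Record the earlier peak separately as brGDGT-1b once it also matches the reference. Divide each area by the internal standard area, and account for the amount of standard added and sediment extracted. The resulting profiles will show downcore changes, though absolute concentrations would require response factors.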